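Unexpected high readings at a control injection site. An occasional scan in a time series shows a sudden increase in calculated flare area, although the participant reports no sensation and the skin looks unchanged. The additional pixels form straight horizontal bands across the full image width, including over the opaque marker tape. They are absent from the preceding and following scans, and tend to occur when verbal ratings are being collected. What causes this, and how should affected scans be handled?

This is almost certainly movement artefact from the participant speaking or shifting while giving ratings. A scanning laser Doppler builds its image line by line and reads any motion as flow, so brief movement produces horizontal bands. Opaque tape has no perfusion, which rules out a real flare.

1. Define an artefact rule, such as a full-width band with elevated signal over the tape, and apply it to all scans, blind to treatment.
2. Mask affected rows and recalculate the area. If a band misses the flare, nothing more is needed.
3. If a band only one or two rows wide crosses the flare, interpolate from adjacent rows, since masking alone would underestimate the area.
4. Treat more heavily affected scans as missing, using a fixed limit such as 10% of the region of interest. A mixed model can accommodate the gaps.
5. Keep the originals, report the numbers corrected or excluded, and check that dropping all affected scans leaves your conclusions unchanged.

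Inspect baseline scans too, because a band there can inflate the flare threshold for the whole series.

In future, collect ratings between scans and support the limb with a vacuum cushion. To confirm the cause, scan untreated skin during silence and then speech. If bands appear in both, check whether someone is nudging the couch or scanner.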